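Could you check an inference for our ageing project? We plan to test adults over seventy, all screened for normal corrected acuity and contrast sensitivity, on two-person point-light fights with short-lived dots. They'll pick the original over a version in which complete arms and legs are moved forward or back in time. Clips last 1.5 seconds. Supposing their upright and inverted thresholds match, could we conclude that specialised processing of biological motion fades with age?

Poor eyesight is the usual objection, and your screening deals with it.

My concern is that you would infer a lost ability from a task that may not reward having it. Disabling a kind of recognition should hurt most when that recognition picks out one answer. If it accepts both answers, people with and without it can produce the same flat result.

In your case inversion does the disabling, and a fighter built from normally moving arms and legs is probably accepted as human, much like the original. Ordinary observers give about equal upright and inverted thresholds with such stimuli. Matching thresholds in your volunteers would therefore say nothing about ageing, and you could report a decline in people whose perception is entirely preserved.

You need scrambling that desynchronizes the joints within each limb, for which inversion normally about doubles the threshold. Use three limbs per figure, with three joints each. Pick three random offsets and give one to each joint, recycling the same trio in a new random order on every limb. Invert both alternatives together, estimate 75 percent thresholds from separate staircases, and calculate each person's inverted-to-upright ratio.

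Include younger adults, and keep a whole-limb condition made from the same offsets at the same duration. The younger group should give about one there and about two with the joints desynchronized. Only a reduced ratio among older adults in that second condition would support your interpretation.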